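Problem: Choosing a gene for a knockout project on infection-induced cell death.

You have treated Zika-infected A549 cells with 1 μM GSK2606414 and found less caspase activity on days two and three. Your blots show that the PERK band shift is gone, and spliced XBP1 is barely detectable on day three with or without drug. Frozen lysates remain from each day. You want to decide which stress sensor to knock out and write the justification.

Choosing PERK straight away would credit one sensor with an effect that may involve two. In this system, the drug also partially lowers IRE1α phosphorylation at 48 and 72 hours, though not at 24. Your XBP1 result cannot exclude this, because splicing fades while IRE1α remains phosphorylated.

Before ordering guides, blot every day's lysates for phospho-IRE1α, total IRE1α, PERK and a loading control. Include mock and tunicamycin samples with and without drug. Divide phosphorylated by total IRE1α to get R, then calculate percent inhibition as 100 × (1 − R with drug / R with vehicle). Run a paired test on log ratios from at least three independent experiments, and inspect the totals, since protein loss inflates R.

If phospho-IRE1α falls, titrate on an affected day and read both sensors, but do not count on finding a selective dose. Without one, write that both sensors were affected and present the PERK knockout as a test of attribution. The evidence for this drop is limited, so let your own blots decide.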